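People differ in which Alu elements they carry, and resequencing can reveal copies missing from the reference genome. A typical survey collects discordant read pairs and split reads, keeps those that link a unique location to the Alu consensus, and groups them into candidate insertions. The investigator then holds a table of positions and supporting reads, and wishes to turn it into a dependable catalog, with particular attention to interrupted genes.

Most analysts begin by deleting calls within a few dozen bases of an annotated Alu. This leaves two sources of error. Loci related to 7SL RNA, the ancestor of Alu, match the consensus but carry the separate RepeatMasker class srpRNA. In addition, normal pairs from the tails of the fragment distribution can make an existing Alu appear as an insertion hundreds of bases away.

Use the following rules instead.

1. Remove candidates of every evidence type within 200 bp of features named 7SLRNA. Although few, they can badly inflate the count of disrupted genes.
2. Remove candidates supported solely by pairs within one fragment length of any reference Alu, using an upper percentile measured from the library. Surviving pair calls need two fragments on each flank.
3. Retain uniquely anchored long split-read calls inside the wide Alu mask, and leave unrelated repeats unmasked. With short split reads, confirm a sample beside reference Alus before granting this exemption.

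Evidence for the exact distances is limited. Tune them by finding where call density falls to background for each evidence type. Validate gene disruptions by PCR separately from any random sample.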